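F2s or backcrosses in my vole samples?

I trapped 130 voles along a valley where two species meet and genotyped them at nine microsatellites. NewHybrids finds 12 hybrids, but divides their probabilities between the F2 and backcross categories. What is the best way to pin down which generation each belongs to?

Most people would run longer chains, but that cannot remove chance allele sharing. With so few loci, NewHybrids can call roughly a tenth of pure animals hybrids, so your valley may contain none. That rate is loosely established, so measure yours. Simulate parentals from pure references, analyze them with identical settings, and multiply the fraction miscalled by 130. Your 12 should clearly exceed that number, recur in Structure at K = 2, and persist when you reanalyze subsets. Ideally, confirm them with thousands of SNPs before assigning generations.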